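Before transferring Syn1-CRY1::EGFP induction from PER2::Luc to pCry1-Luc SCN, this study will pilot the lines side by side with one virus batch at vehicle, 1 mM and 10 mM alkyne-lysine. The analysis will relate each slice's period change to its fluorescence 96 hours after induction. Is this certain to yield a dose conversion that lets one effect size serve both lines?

No. The pilot determines which calibration is needed, and the extra lengthening in pCry1-Luc, up to about an hour, may survive matching of virus and expression. We therefore specify three outcomes.

Should the gap persist at equal fluorescence, the lines differ in sensitivity and each gets its own curve. Should it close only at equal fluorescence, we will convert doses through expression. Should it vanish at equal doses, with precision sufficient to detect it, we will make no adjustment. If the intervals cannot separate these outcomes, we will retain 1 mM and plan from pCry1-Luc measurements alone.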